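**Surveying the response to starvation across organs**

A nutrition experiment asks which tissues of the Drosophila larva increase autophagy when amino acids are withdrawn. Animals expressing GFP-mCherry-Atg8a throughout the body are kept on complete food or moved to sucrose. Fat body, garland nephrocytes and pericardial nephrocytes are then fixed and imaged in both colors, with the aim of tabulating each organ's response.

The scoring rule must suit the tissue. Fat body forms large labeled vesicles, and its red-only puncta can be counted as usual. Garland cells seem to digest the reporter too rapidly to show such structures, and their mCherry pattern is untrustworthy. A shared spot threshold could therefore report a decline where autophagy has risen.

For garland cells, measure GFP over the entire cell profile in a standard plane. Subtract background, obtain a mean for each larva, and divide by the average of the fed larvae. A quotient under one points to increased autophagy, although it gives no degradation rate.

This behavior has not been seen consistently across laboratories. Establish locally that induction by Tor RNAi causes fading and that inhibition by Atg5 RNAi causes accumulation. Pericardial cells need their own run of these controls before intensity is interpreted in either direction.

Starvation also reduces protein synthesis and can alter cell size. Include larvae expressing ordinary GFP on both diets, and seek autophagic vesicles by electron microscopy before attributing the fading to autophagy.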